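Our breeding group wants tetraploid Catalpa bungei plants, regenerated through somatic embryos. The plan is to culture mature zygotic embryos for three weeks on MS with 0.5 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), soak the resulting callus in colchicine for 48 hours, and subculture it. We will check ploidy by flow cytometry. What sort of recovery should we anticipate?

Before estimating it, notice that you are adding a harsh treatment to a culture routine taken over from other species. Such routines don't always carry across, and when losses are already expected from the added treatment, a failing routine is easily overlooked. People then spend months adjusting the wrong step.

I would anticipate little or no recovery, and you would be tempted to blame the colchicine. Even at your low dose, 2,4-D with little cytokinin gives only brown callus from mature embryos of this species, and that callus dies on subculture. The explanation is unknown, and the evidence is confined to a single genotype.

Establish regeneration without colchicine first. Put the embryos on MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), in darkness at 25°C, and expect something over half of the explants to give green callus. Retain the green, compact tissue, which is the precursor you need. It goes next to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days. The yellow-green callus from there goes to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. That change of salts matters, as embryogenic callus doesn't form on DKW at this stage.

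Budget for only three or four embryogenic calli per hundred explants, and multiply those before you treat any.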